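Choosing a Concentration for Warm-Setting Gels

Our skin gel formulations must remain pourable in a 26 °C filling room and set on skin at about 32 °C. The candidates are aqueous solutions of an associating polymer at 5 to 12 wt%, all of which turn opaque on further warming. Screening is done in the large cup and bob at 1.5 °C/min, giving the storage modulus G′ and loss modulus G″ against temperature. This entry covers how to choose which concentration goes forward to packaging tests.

1. Establish an acceptable heating rate before ranking anything. Run one candidate at 0.2, 0.4, 0.8, 1.5 and 2 °C/min at 5 rad/s, and tabulate where G′ turns upward. Approve only the slow rates over which that temperature no longer changes. This step matters most because a screening ramp can read low, passing a formulation that will actually stay runny on skin.

2. Give every run an unused portion or a long cold rest. Associations survive brief cooling and would confuse the comparison.

3. Log a thermocouple in the liquid during a fast run. A built-in sensor that falls behind the sample is the suspected reason for low readings, but this is unverified and other labs do not consistently find the same shift. We need the sign and size for our own fixture.

4. Rerun the shortlisted concentrations at an approved rate, checking the weakest and strongest at a second slow rate. A limit found at one concentration may not cover the rest.

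5. Enter the G′ upturn under "pre-gel onset" once it proves the same at 1, 5 and 30 rad/s. It generally falls as concentration rises. Do not use it as the setting temperature, because the material may need another few degrees to gel, and clouding can come later still.

6. Measure the setting temperature by frequency sweeps at fixed temperatures. Take the point where tan δ, or G″/G′, has one value at all frequencies, since this identifies the first sample-spanning network.

7. To read setting from a ramp, obtain n = 2δ/π at that point, with δ in radians, and find where G′/cos(nπ/2) equals G″/sin(nπ/2). Simply using G′ = G″ can overshoot by several degrees when n is well above one half, which would reject a good candidate.

8. Advance a concentration whose pre-gel onset exceeds 26 °C and whose gel point is below 32 °C, each by more than the measurement uncertainty. The first condition protects filling, and the second ensures setting.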